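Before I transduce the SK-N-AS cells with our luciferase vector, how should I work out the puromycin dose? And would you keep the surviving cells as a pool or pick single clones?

Run a kill curve on untransduced SK-N-AS cells, and keep the survivors of your transduction as a pool.

Seed a 24-well plate so that the cells are about 30 to 50% confluent the next day, then add puromycin at 0, 0.25, 0.5, 1, 1.5, 2, 4 and 8 µg/mL in duplicate. Replace the drug medium every two to three days and follow them for a week. Choose the lowest dose that kills everything within three to five days. I would expect around 1 to 2 µg/mL, but density and drug batch shift this, so use the same conditions for selection.

Transduce at an MOI of roughly 0.3 to 1 to keep copy number low, and wait 48 to 72 hours before adding puromycin. Split the cells first if they are crowded, since dense cultures die slowly. Select alongside an untransduced well until that control is completely dead and the survivors are growing well, usually in about a week. If very few survive, repeat with more virus rather than growing up a handful of colonies.

A pool from thousands of independently transduced cells preserves the heterogeneity of the line and averages out integration effects, whereas single clones can differ considerably in growth and metastatic behaviour. Clones are worthwhile mainly if you need very uniform expression or the pool keeps losing signal. In that case, use limiting dilution and compare three to five against the parental line. If the vector also carries a fluorescent marker, sorting is a quicker way to brighten a dim pool.

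Before relying on the cells, plate a dilution series with 150 µg/mL D-luciferin, assuming firefly luciferase, and check that light scales with cell number. Test for mycoplasma and freeze plenty of early vials. If they are destined for mice, grow one flask without puromycin for three to four weeks and recheck the signal per cell, because there will be no selection in the animal.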